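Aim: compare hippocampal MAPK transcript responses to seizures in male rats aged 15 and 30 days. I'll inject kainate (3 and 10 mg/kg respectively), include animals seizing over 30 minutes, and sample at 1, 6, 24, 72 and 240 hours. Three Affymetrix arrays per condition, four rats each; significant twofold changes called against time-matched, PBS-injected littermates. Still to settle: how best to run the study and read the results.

A 15-day-old pup experiences removal from its dam, injection, cooling and missed feeds as well as seizures. Hours of unmatched separation could alter stress-responsive MAPK transcripts, but with warmth and equally separated littermates, this should be small beside seizure induction. By 240 hours the pup is 25 days old, and time-matched controls account for that maturation.

Seizures build over tens of minutes, so an animal sampled one hour after injection may barely have met the inclusion criterion. The different doses reasonably accommodate the younger animal's greater sensitivity, although equal seizure burden still needs confirming.

At one and six hours, neurons are experiencing seizures or their immediate aftermath. Days later, the older hippocampus is likelier to contain injured neurons and reactive glia, so bulk changes may partly reflect cell composition.

The design is sound. Record seizure onset, duration and severity, use one definition of time zero, keep pups warm, return them to the dam promptly, and standardise weaning. Kill animals rapidly and freeze the hippocampi immediately. Treat each four-rat pool as one replicate, and compare ages through their kainate-versus-PBS responses, testing the age-by-treatment interaction. Read early changes as seizure-driven transcription and late changes as including injury and repair; neither directly measures kinase activity.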